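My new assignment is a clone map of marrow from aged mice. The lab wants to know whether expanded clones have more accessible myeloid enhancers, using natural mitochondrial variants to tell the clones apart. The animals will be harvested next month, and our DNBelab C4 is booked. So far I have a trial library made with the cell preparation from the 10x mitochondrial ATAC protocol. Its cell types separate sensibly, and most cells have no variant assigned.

A quick analysis would report few expanded clones, when the unassigned cells may simply lack mitochondrial coverage. The borrowed preparation uses formaldehyde, which recovers mtDNA poorly on C4. Crosslinks may hinder the polymerase after encapsulation, although that is unproven. Before buying more reads, I should switch to methanol, which ought to make about half the marrow fragments mitochondrial and may sharpen the signal at transcription start sites (TSS).

All my spins will last 5 minutes at 4°C.

1. I'll suspend washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes.
2. I'll pellet at 300 × g, gently resuspend in 1 mL of cold PBS, and pellet again.
3. I'll permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, without Tween-20 or digitonin.
4. I'll add 1 mL of that buffer made at pH 7.4 without NP-40, spin at 400 × g, and wash twice more.
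5. I'll resuspend in PBS with 1% BSA, count with DAPI, and tagment.

Support for the swap is narrow, so a pilot comes before the harvest. A human–mouse mixture should show under 1% mitochondrial contamination and around 2% mixed droplets. Against standard nuclei at similar depth, I want peak correlation near 0.9, with a quarter to a third of insertions in peaks. I'll compare TSS enrichment with the trial library too.

After aligning with nuclear mtDNA copies masked, I'll budget mapped pairs per cell as target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). Each cell must also retain several thousand unique nuclear fragments.

Only then will I assign clones and compare enhancers. Any clone resting on a very rare variant needs confirmation by something more sensitive than Sanger sequencing.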